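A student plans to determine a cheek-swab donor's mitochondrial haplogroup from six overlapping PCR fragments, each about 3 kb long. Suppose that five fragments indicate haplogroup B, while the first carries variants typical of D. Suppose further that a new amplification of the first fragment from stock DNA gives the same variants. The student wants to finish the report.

Can the student report B with private mutations?

Not yet. The repeat supports only the first fragment. That fragment can be the only one from this donor, with the other five coming from different DNA.

Which test is missing?

The student must amplify and sequence, from stock and beside a blank, a segment of the other five that distinguishes B from D.

What if that segment now reads as D?

The fresh reads contradict the majority, so the student should resequence the whole genome and only then assign its haplogroup.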